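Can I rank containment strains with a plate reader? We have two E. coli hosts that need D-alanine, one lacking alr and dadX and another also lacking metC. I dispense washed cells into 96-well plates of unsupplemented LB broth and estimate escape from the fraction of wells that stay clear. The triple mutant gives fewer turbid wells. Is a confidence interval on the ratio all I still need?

You also need a second medium. A clear well can mean that an escapee was present but died, probably because its weak wall burst in LB. Osmotic support can reveal such cells, and the apparent advantage of deleting metC may then shrink or disappear.

Make protective broth by mixing equal volumes of two separately autoclaved solutions: 75 g/L brain-heart infusion, and 200 g/L sucrose with 10 mM magnesium sulfate. Split washed, independent cultures of each host between this and LB at several dilutions. Get viable counts in each medium with 200 µg/mL D-alanine. Incubate at 37°C until no more wells turn positive, and confirm positives on matching unsupplemented agar, since LB could reject the fragile ones.

At a dilution giving both positive and negative wells, calculate f = −ln(P₀)/N, where P₀ is the fraction without confirmed growth and N is viable cells per well. Report frequencies and host ratios with intervals for both broths, and judge each host by its higher frequency.

The evidence comes from a few strains on agar, so let your paired wells show how large the gap is in liquid.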